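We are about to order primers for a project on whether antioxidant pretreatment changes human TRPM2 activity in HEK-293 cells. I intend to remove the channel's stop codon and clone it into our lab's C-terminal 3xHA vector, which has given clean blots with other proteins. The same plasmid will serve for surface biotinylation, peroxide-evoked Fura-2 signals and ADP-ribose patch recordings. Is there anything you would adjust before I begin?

Reading through into the vector's tag and checking surface expression is routine, but it would approve a badly impaired channel. With three HA copies, human TRPM2 reaches the membrane yet scarcely responds to peroxide and carries much less ADP-ribose current.

Design your reverse primer to encode one in-frame HA followed immediately by a stop, ahead of the cloning site. That largely preserves activity. Evidence that it fully matches wild type is thin, so compare both responses with untagged and mock controls, and confirm HA detection, before testing antioxidants.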